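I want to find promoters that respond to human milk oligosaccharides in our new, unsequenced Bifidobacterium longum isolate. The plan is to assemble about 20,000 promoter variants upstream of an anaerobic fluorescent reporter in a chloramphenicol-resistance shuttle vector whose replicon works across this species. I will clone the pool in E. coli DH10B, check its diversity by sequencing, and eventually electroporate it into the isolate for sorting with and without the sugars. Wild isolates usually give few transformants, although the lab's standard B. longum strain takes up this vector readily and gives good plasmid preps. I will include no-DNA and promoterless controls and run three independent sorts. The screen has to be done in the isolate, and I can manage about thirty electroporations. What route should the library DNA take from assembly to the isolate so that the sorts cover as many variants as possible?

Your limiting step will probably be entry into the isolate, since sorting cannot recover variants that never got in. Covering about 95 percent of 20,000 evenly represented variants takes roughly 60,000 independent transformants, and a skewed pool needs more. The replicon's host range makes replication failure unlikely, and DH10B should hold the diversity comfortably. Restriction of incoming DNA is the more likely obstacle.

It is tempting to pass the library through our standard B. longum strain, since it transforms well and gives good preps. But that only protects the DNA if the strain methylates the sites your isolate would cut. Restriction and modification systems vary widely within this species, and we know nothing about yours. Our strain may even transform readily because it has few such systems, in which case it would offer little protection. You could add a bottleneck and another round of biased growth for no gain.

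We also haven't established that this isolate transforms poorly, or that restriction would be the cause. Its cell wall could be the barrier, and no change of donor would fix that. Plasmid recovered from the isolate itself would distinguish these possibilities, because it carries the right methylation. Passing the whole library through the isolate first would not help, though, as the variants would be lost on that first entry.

Could a donor's methylation actually do harm? Some restriction enzymes cut only methylated DNA, so marks from our standard strain could add targets while leaving the isolate's other sites exposed. The same risk applies to DH10B, which adds Dam and Dcm marks. With an unknown recipient, unmethylated DNA is the safer starting point. It remains open to ordinary restriction, but avoids that extra risk.

I would assemble and check the pool in DH10B, then transfer it into a dam and dcm deficient E. coli strain, collecting several hundred thousand colonies to preserve diversity. Purify the library from those pooled colonies and electroporate it directly into the isolate.

Spend the first two pulses measuring the yield, since the remaining 28 need to average a little over 2,000 transformants each. If they fall far short, use plasmid recovered from the isolate to separate poor uptake from restriction, then tune the electroporation or build a donor with matching methylation accordingly. Also sequence the unsorted isolate pool, so you know which variants the sorts really cover.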